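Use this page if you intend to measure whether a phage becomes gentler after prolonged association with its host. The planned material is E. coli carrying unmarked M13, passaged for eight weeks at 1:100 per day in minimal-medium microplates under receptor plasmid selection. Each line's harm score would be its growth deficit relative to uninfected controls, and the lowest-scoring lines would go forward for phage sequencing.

1. Require evidence of phage before scoring. Most lines can lose M13 under plain dilution, and their healthy growth would put them among your gentlest candidates.
2. Supply fresh hosts from the outset, because about 1% uninfected ancestor maintains M13 here. Each day, pipette 2 µl of old culture and 2 µl of hundredfold-diluted ancestral overnight into 196 µl medium.
3. Supplement controls equally. The addition introduces gene flow and horizontal transmission, so your conclusions apply to evolution under those conditions.
4. Archive and assay every population weekly, since growth cannot confirm infection. Spot 2 µl of filtrate onto 0.7% LB soft agar holding 200 µl of uninfected ancestor, and run phage PCR when spots are negative. Record infected lines that fail both tests as having lost the phage, and leave them unscored.
5. Measure each retained phage's effect on both ancestral and co-resident hosts, alongside the starting phage. Resident cells can grow well with a phage that harms the ancestor.
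6. Choose phage for sequencing from these direct comparisons, and call one gentler only for the host on which it does less harm.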